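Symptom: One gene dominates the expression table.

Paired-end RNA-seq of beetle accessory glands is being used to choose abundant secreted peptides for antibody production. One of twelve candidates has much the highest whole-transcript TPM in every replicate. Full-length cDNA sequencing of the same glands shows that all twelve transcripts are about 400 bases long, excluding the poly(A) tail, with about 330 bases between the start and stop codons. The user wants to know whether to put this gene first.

Assessment: Whole-transcript TPM can mislead when a short coding sequence is attached to a long 3′ untranslated region that is covered much more deeply. Reads from that region then lift the gene up the table even though little peptide-coding RNA is present. Such genes should be ranked by depth over the coding sequence alone.

These candidates do not have that structure. The full-length cDNAs show only about 70 untranslated bases per transcript, counting both ends together. Practically every sequenced fragment must overlap coding sequence, and there is no long untranslated stretch in which reads could accumulate. The transcripts are also alike in length, so recounting over coding regions should give much the same order.

Action: Keep the existing quantification. Rank the twelve genes by mean TPM across replicates, put the dominant gene first, and proceed with antibody selection. Describe it as the most highly expressed candidate. As with any RNA measurement, the amount of finished peptide also depends on translation, processing and stability, and mass spectrometry of the secretion can check that separately.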